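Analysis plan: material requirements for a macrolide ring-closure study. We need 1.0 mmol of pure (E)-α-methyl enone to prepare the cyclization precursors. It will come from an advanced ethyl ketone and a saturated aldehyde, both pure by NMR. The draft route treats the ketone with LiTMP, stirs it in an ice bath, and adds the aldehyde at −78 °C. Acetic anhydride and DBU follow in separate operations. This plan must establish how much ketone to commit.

The budget depends on the E fraction, so first remove the ice bath from the route. Enolizing a complex ethyl ketone above −30 °C can leave about a quarter of the final enone as Z. Budgeting from yield alone assumes that elimination takes every aldol diastereomer to E, but neither recooling nor excess DBU assures this.

Run a small pilot as follows.

1. Check the protecting groups. Prefer silyl ethers to remote acetates or carbonates on the ketone, which can cause degradation.
2. Add LiTMP (2 equivalents) dropwise to the ketone in THF (0.05 M) at −78 °C and stir for 30 minutes.
3. Warm only to −50 °C for 20 minutes, logging the internal temperature. This is the critical control.
4. Recool to −78 °C and add aldehyde (1.5 equivalents). After 2 hours, quench with aqueous bicarbonate, chromatograph and pool the adducts.
5. Treat with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes. Quench with pH 7 buffer and purify.
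6. Stir with DBU (35 equivalents) in THF overnight at room temperature, then quench with pH 7 buffer.
7. Integrate the crude β-vinyl signals to obtain f = E/(E + Z). E normally lies downfield, near δ 6.6. Purify, and confirm E by an NOE between the α-methyl and γ-protons.

Calculate the ketone required as 1.0 mmol/(y × f), where y is the overall fractional yield of both isomers. Assuming y is 0.60, nearly pure E calls for about 1.7 mmol. A 3:1 mixture calls for about 2.2 mmol, plus an allowance for separation losses. Replace these assumptions with the pilot values.

The temperature effect rests on few substrates, and its mechanism is unproven. Check it with a parallel warm pilot, taking both through elimination before committing the stock.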